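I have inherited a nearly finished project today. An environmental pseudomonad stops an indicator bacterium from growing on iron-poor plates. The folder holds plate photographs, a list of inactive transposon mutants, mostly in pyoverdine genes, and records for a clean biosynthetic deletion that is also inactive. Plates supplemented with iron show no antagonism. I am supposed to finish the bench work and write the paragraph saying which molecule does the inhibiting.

Every result in this folder comes from switching off a whole pathway, and nobody has tested a molecule. The deletion and the iron look like independent evidence, but both shut down pyoverdine synthesis. Any other product that relies on that machinery, or on pyoverdine signalling, could vanish too. Even complementation would only confirm that the gene is needed.

My priority is therefore the pure compound. I will load filtered supernatant onto C18, rinse with water, elute with 70% acetonitrile and dry off the solvent, then look for contaminants by HPLC. I need to know how much the producer makes so that my doses bracket that amount. They go onto the original indicator and agar, with iron-loaded pyoverdine and solvent as controls. A faint effect will not account for a strong zone.

Then I will try to pull production and activity apart. I will measure both in glucose minimal medium and in casamino acids, testing the extracts on a single agar because medium can change the indicator's sensitivity. The mutants with insertions elsewhere deserve a look as well. One that makes ample pyoverdine yet inhibits nothing would argue that pyoverdine is not enough.

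To see where the activity goes, I will extract cells and supernatant from the active medium with ethyl acetate, saving the aqueous layer, where pyoverdine stays. The reversed-phase gradient must reach 100% acetonitrile and hold, or I could leave something hydrophobic on the column. Every fraction gets assayed, with the deletion processed alongside. I will also delete other candidate pathways, such as lipopeptide synthesis, where a shrunken zone would suggest several contributors.

Pyoverdine may well be the answer. I will say so if it works at natural levels and the activity purifies with it, and propose iron sequestration if loading it with iron removes the effect. For now, my paragraph says that an unidentified inhibitor requires this gene and low iron.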